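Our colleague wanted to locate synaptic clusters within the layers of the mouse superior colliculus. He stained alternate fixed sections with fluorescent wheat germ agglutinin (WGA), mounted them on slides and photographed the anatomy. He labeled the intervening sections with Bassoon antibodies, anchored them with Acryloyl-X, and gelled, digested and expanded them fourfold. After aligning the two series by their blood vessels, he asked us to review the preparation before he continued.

The WGA sections went onto slides, and only antibody-labeled sections entered gels. That makes the preparation sound. WGA is troublesome when it must survive expansion, because its few lysines give Acryloyl-X little to attach to. That situation calls for biotinylated lectin, acrylamide-modified streptavidin before gelation and a biotin-dye readout. Here the lectin needs no anchoring, and antibodies generally anchor adequately, so he should continue unchanged. Retention experience differs from lab to lab, so he should confirm clear Bassoon signal in an expanded gel and test WGA separately if he ever expands it.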